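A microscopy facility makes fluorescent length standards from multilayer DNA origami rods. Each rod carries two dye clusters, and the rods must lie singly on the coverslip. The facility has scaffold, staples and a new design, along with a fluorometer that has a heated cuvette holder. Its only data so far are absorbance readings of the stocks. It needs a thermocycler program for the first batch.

Find where the rods fold, and anneal only there. Scattering per particle grows roughly as mass squared, so free staples contribute little, while folding doubles each scaffold's mass. Rising intensity therefore tracks folding. Denature at 67 °C, then cool 1 °C every 30 minutes, recording scattering near 350 nm. Program 15 minutes at 67 °C, hold each rising step long enough to plateau, and cool quickly to 4 °C. Often 1–4 hours suffices, and further warmth appears mainly to join finished rods. Evidence is limited and aggregates also scatter, so check a gel.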